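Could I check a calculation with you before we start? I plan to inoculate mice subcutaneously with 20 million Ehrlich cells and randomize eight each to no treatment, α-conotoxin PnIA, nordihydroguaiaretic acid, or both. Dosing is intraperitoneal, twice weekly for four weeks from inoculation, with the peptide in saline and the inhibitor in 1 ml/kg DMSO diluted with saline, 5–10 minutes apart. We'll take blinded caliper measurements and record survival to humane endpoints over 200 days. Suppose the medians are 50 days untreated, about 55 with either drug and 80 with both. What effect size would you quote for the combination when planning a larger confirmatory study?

I'll start with the arithmetic. Going from 50 to 80 days is a gain of 30 days, or a median survival ratio of 1.6. Against either drug alone, the gain is 25 days and the ratio about 1.45.

The untreated mice get no vehicle, so I wonder whether DMSO could account for some of that. A dose of 1 ml/kg is about 1.1 g/kg, which is not entirely inert but is usually well tolerated when diluted, and it is given only eight times. More tellingly, the inhibitor-only mice receive the same DMSO and gain just five days. For the solvent to supply 30 days, the inhibitor would have to cancel nearly all of that benefit when given alone, which seems contrived. I'd allow a few days at most, and the comparison of the combination with the inhibitor is already matched for DMSO.

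Next I ask how firmly eight mice fix a median. If I assume a standard deviation of roughly 0.4 in log survival time, the 95% interval around 1.6 runs from about 1.0 to 2.6. Following up a result because it looks good also favours some overestimation, although the combination was the natural comparison of interest from the outset. That argues for a margin in planning, and it means the apparent synergy, 1.6 against the 1.21 expected from multiplying the single effects, remains provisional.

I would quote a 60% increase in median survival, or 30 days, as the pilot estimate, with its interval and the 1.45 ratio against single treatment. I'd power the confirmation for a somewhat smaller worthwhile ratio, say 1.3. On my assumed spread, that takes roughly 35 to 40 mice per arm for 80% power at a two-sided 5% level. I'd refine that using the actual survival curves and give the controls matching vehicle injections.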